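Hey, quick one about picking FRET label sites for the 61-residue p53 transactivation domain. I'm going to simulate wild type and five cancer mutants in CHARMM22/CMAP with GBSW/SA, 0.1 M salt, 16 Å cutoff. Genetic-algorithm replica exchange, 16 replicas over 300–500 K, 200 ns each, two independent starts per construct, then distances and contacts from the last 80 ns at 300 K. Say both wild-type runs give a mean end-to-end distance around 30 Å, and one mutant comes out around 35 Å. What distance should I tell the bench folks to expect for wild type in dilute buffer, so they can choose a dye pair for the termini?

If I picture the dyes being wrong despite two agreeing runs, I end up at what those runs share: the energy model. Agreement tests sampling, but both can converge on an overly compact chain. Generalized Born models with a surface-area term tend to collapse disordered proteins, and I think that is likely here.

For 61 disordered residues, ordinary coil scaling gives a radius of gyration of roughly 22–25 Å and an end-to-end distance around 55–60 Å. This domain is strongly acidic and proline-rich, which should expand it further. Its transient helices and hydrophobic contacts are unlikely to halve that distance.

The error would matter at the bench. A pair with a 30 Å Förster radius gives only about 1.5% transfer at 60 Å. Chain fluctuations would raise that, but the signal would remain weak.

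I would tell them to expect roughly 60–70 Å, as a polymer-based estimate with a broad, salt-dependent distribution, and to choose a Förster radius near 55–60 Å, such as Alexa 488/594. I wouldn't pass on 30 Å, or trust the mutant's 5 Å shift, which may only reflect repacking of an artificially collapsed state.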